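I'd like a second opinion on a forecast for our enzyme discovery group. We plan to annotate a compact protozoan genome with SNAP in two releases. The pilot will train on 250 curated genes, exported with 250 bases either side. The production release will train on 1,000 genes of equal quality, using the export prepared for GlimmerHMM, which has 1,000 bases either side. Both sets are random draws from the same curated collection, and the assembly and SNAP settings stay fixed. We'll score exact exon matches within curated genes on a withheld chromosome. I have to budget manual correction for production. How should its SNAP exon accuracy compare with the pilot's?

Four times as many genes should sharpen SNAP's splice site and coding models, with diminishing returns, so the default forecast would be a modest improvement. Random draws from one collection rule out a systematic difference in gene quality, and the fixed assembly, settings and withheld chromosome keep the scoring comparable.

That leaves the export. The flanks look like padding, but SNAP also uses the sequence outside annotated genes to train its intergenic model. In a compact protozoan genome, 250 bases either side will be largely true intergenic sequence. A thousand bases will often run well into neighbouring genes, and in an export carrying one annotated gene per record, their coding sequence will be presented as intergenic. Suitability for GlimmerHMM does not make the export suitable for a different training procedure.

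SNAP calls exons according to how well the coding model explains a stretch compared with the alternatives. An intergenic model trained on substantial amounts of coding DNA narrows that advantage. Reading frame periodicity still helps, so long, strong exons may survive, but short exons and weaker genes become easier to miss, and start boundaries can shift. Extra training genes do not average this away, because it is a systematic labelling error. Scoring only within curated genes does not hide it either, since missed and truncated exons count directly against exact matches.

Production accuracy is therefore more likely to fall below the pilot's than to exceed it if this export is used. Confidence in that direction is moderate, and the size depends on gene spacing and the compositional contrast between coding and noncoding DNA. The better plan is to export the 1,000 genes again with 250 base flanks, after which accuracy should match or modestly beat the pilot's. Manual correction can then be budgeted at the pilot's rate per gene, a figure likely to be too low with the longer flanks.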